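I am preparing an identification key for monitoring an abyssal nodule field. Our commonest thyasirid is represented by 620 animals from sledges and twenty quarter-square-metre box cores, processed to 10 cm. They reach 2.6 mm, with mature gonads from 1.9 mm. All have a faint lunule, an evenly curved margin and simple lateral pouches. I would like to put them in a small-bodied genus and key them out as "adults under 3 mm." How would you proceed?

That couplet could send larger members of this species to another name, and the genus could be wrong too. Faint lunules, rounded margins and simple pouches also occur in young stages of bigger thyasirids, which can breed before attaining their final form. Hundreds of surface-caught animals cannot separate these possibilities.

Your best test is material from deep-biting trawls with heavy sediment loads. Ask museums for it, recheck your larger "species," and have the next cruise sieve below 10 cm separately. Use DNA or prodissoconch size and ornament to decide which shells belong together. Then chart proportions against length and see whether they level off.

Also break down lengths by sampler, penetration, processed depth and area. With 5 square metres cored, the approximate 95% upper bound for unseen large animals is 3/5, or 0.6 per square metre. It applies only to the top 10 cm and weakens with patchiness.

Until deep, bulky samples are checked, give 2.6 mm as the observed maximum, list maturity separately, and mark final form and genus as provisional. Larger adults are only a possibility, resting on few field records.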